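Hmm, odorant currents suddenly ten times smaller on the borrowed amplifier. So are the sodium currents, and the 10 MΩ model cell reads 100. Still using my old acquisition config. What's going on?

It's almost certainly a scaling mismatch: your old config assumes ten times more volts per picoamp than the borrowed amplifier is delivering. The model cell reading 100 MΩ puts the fault in the equipment or settings, and your cells are probably fine.

Check these in order:

- Match the software's current scale factor to the amplifier's output, including its gain setting. For example, 0.5 mV/pA read as 5 mV/pA gives exactly this error.
- Check that gain telegraphing is connected and set for this model, or enter the gain manually.
- Check the headstage feedback resistor or range, since 50 versus 500 MΩ also gives a factor of ten.

Save the changes as a new config, then confirm that a 10 mV step across the 10 MΩ model gives 1 nA.

Check the amplifier's own voltage readout too, using a held command. A tenfold error in command scaling would also make the model read 100 MΩ, although your sodium currents would then be absent or at the wrong voltages, rather than simply smaller.

If the voltages were right, you can rescue the affected recordings by multiplying the currents by ten. Keep the raw files, note the correction, and recalculate any resistances and capacitances the software derived.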